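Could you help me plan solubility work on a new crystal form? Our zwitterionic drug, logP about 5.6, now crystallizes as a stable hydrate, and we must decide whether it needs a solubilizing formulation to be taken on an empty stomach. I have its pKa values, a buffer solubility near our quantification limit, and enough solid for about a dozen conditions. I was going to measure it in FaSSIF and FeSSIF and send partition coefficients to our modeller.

A micellar solubility depends on what the micelles are made of. FaSSIF and FeSSIF omit the gut's fatty acids, and oleic acid can cut a lipophilic zwitterion's fasted solubility by about half. Your plan could make the plain hydrate look adequate without food when it is not.

1. Make a fasted base of 3 mM taurocholate and 0.75 mM phosphatidylcholine, and a fed base of 15 mM and 3.75 mM. Make a second version of each with oleic acid and cholesterol, using 0.53 and 0.027 mg/mL for fasted and 6.5 and 0.72 mg/mL for fed. Combine ethanolic stocks, evaporate, and redisperse in phosphate buffer, or acetate for pH 5.

2. Equilibrate excess hydrate in both fasted media at pH 6.5 and both fed media at pH 5, 6.5 and 7. Record final pH. Choose dilutions allowing fivefold changes either way, since fed solubility may fall at one pH and rise at another.

3. Use spare solid for oleic acid alone or more pH values. Bile-free blanks may be unquantifiable, in which case vary the assumed intrinsic solubility in the model.

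4. Fit S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). S0 and Si are the neutral and ionized aqueous solubilities, Kn and Ki their partition coefficients, B the molar bile salt concentration, and W is 55.6 M. Using fasted pH 6.5 and fed pH 5, fit once for the standard pair and once for the supplemented pair. Pooling would erase the difference, because no term describes composition.

5. Inspect residuals, especially the fasted one, and see where the other pH values depart from the fit.

6. Simulate fasted and fed dosing with each set. Lean on the supplemented set, but report both until fasted clinical exposure can test them. Support for this preference is limited, and your measurements must establish the direction.

7. Compare cell permeability in fasted and fed media at matched pH, below saturation. If more micelles raise it, consider driving absorption with total concentration.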